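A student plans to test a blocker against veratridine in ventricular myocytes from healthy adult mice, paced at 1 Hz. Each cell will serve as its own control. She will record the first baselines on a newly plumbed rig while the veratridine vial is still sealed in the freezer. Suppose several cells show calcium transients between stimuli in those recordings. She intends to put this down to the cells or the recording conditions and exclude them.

**1. When would a little veratridine be a good explanation for such transients?**

It would be when cells have actually been exposed. In intact myocytes from healthy adult mice paced at 1 Hz, as little as 20 nmol/L brings on unpaced transients within minutes. Events that follow a nanomolar exposure therefore shouldn't be dismissed because the dose looks small beside those used in voltage clamp.

**2. Does that explanation apply to her recordings?**

No. The vial is sealed and the plumbing is new, so no veratridine has reached these cells. She is right to attribute the activity to the cells themselves or to the conditions under which they are recorded.

**3. What should she do with these cells?**

Her design needs a quiet baseline against which to count induced events, and a cell that already fires between stimuli cannot supply one. She should exclude those cells as intended and carry on with ones that give a regular transient at each stimulus and nothing in between.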